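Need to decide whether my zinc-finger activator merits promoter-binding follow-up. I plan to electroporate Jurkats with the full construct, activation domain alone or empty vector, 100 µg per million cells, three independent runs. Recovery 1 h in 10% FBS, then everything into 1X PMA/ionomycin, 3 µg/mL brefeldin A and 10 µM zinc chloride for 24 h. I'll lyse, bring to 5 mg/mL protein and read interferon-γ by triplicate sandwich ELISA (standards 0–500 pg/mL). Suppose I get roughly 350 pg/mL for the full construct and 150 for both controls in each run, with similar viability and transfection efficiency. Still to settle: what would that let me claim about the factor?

I could claim that the full factor raises cell-associated interferon-γ protein about 2.3-fold in PMA/ionomycin-stimulated Jurkats, and that the activation domain alone does not. That merits the promoter-binding follow-up.

Both readings sit within the standard curve, and at 5 mg/mL protein they correspond to about 70 versus 30 pg/mg. Brefeldin A keeps the cytokine inside the cells, so lysate is the right material to measure. The difference recurs in three independent runs, which are my true replicates, while the ELISA triplicates only describe assay precision.

The DNA load is heavy enough to stress the cells and alter cytokine output. To explain the difference, though, it would have to affect the groups unequally. All three receive the same mass of DNA, with similar viability and transfection efficiency, so it doesn't account for the increase. Stimulation, zinc and brefeldin A are shared too. The match between activation domain alone and empty vector points to the zinc-finger portion being needed for the effect.

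The claim applies to stimulated cells, since every culture gets PMA/ionomycin. Whether the factor acts directly at the IFNG promoter is the next question, so I'll go ahead with ChIP-qPCR across the intended site and a reporter comparing intact and mutated target sequences.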